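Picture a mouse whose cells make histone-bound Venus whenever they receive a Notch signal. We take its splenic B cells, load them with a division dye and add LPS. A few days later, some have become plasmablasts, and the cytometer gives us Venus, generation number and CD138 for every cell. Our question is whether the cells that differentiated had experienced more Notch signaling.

Most people would double the fluorescence for each division and call that the original signal. But take one generation, split it by CD138, and count the dim cells. Expect their share to climb with differentiation, although dilution is equal. Now examine the founders. Roughly half of marginal zone cells are already dim, yet they express plenty of Hes1 and seem readier to differentiate. Your calculation can therefore shortchange the very cells you care about. This rests on correlations in one mouse line, so check Notch targets and follow bright and dim founders separately.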